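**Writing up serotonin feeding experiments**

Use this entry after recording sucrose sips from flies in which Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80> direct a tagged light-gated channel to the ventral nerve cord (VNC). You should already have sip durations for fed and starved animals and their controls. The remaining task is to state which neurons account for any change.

1. Co-stain several brains of the tested genotype for the tag and serotonin. Count lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) cells, because this intersection can label both.

2. Attribute longer sips to VNC, SEL and PLP neurons together unless imaging excludes the brain cells. Judging by position alone, the SEL cells are sugar-responsive, so they could explain the change.

3. Credit the VNC alone only if the effect persists with brain expression verifiably absent. Activating all three groups at once cannot reveal which is responsible.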